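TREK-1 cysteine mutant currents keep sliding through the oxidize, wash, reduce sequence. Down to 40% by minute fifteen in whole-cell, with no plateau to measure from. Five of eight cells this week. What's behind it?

My best bet is ordinary whole-cell rundown, since TREK-1 is sensitive to PIP2 loss during dialysis. Run fifteen minutes of buffer alone with the same solution switches. If that slides too, use perforated patch with about 200 µg/mL amphotericin B. To stay in whole-cell, try fresh 3 mM MgATP, 0.3 mM GTP and 5 mM EGTA, adding 20 µM diC8-PIP2 if needed.

Rising series resistance is next, so discard cells that change over 20%. Keep flow constant too, because TREK-1 is mechanosensitive.

If only treated cells decline, suspect overoxidation or an effect on native residues. Shorten the oxidant exposure and compare wild type.

If drift persists, bracket one-minute applications with baselines and normalize to time-matched controls, or pretreat separate dishes and compare current density just after break-in.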